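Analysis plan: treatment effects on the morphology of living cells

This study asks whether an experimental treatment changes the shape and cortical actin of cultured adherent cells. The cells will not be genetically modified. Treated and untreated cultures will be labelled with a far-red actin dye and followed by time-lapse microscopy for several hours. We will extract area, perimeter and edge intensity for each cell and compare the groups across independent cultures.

Labelling. The probe will be SiR-XActin, at 0.5–1 µM in culture medium for about two hours at 37°C. Verapamil will be omitted. The probe will remain present throughout acquisition, including after medium changes, because it leaves cells rapidly.

Rationale. Conventional SiR-actin grips filaments roughly a hundredfold more tightly and can itself change morphology. HeLa cells may develop aggregates and blebs after six hours at 100 nM, or bleb within an hour when verapamil is included. Reducing the dose to 30 nM leaves staining faint at two hours. Staining both groups identically would not reveal the damage, since both would be exposed.

Validation. These effects vary with cell type and have been described mainly qualitatively, by the probe's developers. We will therefore rehearse the entire staining and imaging period, adopting the lowest dose that outlines most cells. Stained and solvent-only cultures must show similar circularity and blebbing in transmitted light, and the fluorescence must be free of aggregates and thickened fibres. Normal division timing alone will not count as passing.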